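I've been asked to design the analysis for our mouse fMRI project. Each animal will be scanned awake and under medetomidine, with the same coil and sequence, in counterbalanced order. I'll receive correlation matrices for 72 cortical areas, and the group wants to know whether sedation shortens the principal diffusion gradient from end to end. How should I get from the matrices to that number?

Habituation to the scanner would be most people's first concern, but counterbalancing keeps it from tracking state. What strikes me is that I have to choose how much of a small matrix to keep, and how to score resemblance between its rows. A fixed percentage leaves very little when there is little to start with, and a score with a narrow spread can blur the remaining distinctions.

If I copied the customary 10% density, each area would be described by about seven connections. The customary normalized angle kernel would then put wholly unrelated areas halfway up its scale. I might understate the change and tell the group that sedation does nothing.

Those defaults can miss anaesthetic contraction in macaques at about this resolution, probably because contrast is lost, while cosine or 50–90% density can pick it up. Alpha happens to make little difference there. This rests on few animals, and I can't assume that it holds in mice, so I'll build in the check.

Before opening the condition labels, I'll commit to cosine, 10% density and alpha 0.5. I'll inspect every affinity graph, because a broken one can give a spuriously large range, and move all scans to a higher density if necessary. Normalized angle at 10%, 50% and 90% will run alongside. Each setting gets its own awake versus sedated comparison, and every standardized effect goes into the report, whatever its p-value.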